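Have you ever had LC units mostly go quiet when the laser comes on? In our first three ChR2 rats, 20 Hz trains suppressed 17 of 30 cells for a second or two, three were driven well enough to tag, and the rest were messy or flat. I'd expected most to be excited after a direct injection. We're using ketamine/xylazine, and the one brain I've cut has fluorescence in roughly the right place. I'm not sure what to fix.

My best bet is that you are driving a minority of LC cells, whose noradrenaline then inhibits their neighbours through alpha-2 receptors. A pause of a second or two fits that well. Xylazine, itself an alpha-2 agonist, probably makes the cells harder to drive, so I'd first switch to isoflurane at about 1.2 to 1.5%, or urethane at 1.2 to 1.5 g/kg for terminal work.

Before using another rat, replot the suppressed cells around the first pulse of each train. An early spike followed by silence suggests direct activation and then autoinhibition, whereas delayed suppression without a spike suggests inhibition by neighbours. Check the raw traces too, because synchronous spikes overlap and get rejected by the sorter, although that cannot explain silence outlasting the light.

The next suspect is sparse expression or poor light coverage. Stain all three brains for TH, count the fraction of LC cells expressing ChR2, and locate the fibre tracks. Fluorescence in roughly the right place can be mostly processes or neighbouring nuclei. If your promoter is not selective, you could also be driving nearby GABA neurons, in which case use PRSx8 or a Cre-dependent vector in TH-Cre rats.

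Next session, tag with single 5 to 10 ms pulses every three to five seconds, trying about 1, 5 and 10 mW at the tip. Add ten to twenty 1 s pulses, 15 to 20 s apart, since messy or flat cells may express weakly and reach threshold slowly. If opsin is confined to TH-positive cells, count a consistent rate increase with matching waveforms as a tag even without tight locking. This assumes LC cells don't excite their neighbours, and evidence on that is mixed, so check that your conclusions hold without the slow responders.

Then repeat your trains before and after atipamezole, around 0.5 to 1 mg/kg intraperitoneally. Do this only under the new anaesthetic, because it reverses xylazine and could wake the rat. If suppression shrinks, you have alpha-2 feedback and the stimulation is working. If it persists, look for opsin in TH-negative cells and test the same light in an uninjected LC to check for heating.

If even long pulses tag few cells and coverage is low, locate LC electrophysiologically before injecting, spread about 1 µl over two or three depths, and allow at least four weeks.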